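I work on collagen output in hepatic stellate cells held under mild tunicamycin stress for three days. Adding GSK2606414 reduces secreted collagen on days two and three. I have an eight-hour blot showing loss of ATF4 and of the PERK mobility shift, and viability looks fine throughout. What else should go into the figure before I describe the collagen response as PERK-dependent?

Your figure needs to show what the drug does to IRE1α on the days when collagen changes. It is tempting to assume that this sensor holds steady or compensates, but it can decline. In A549 cells carrying Zika virus, GSK2606414 causes a partial loss of phospho-IRE1α on days two and three that is absent on day one, and adjusting the dose does not uncouple it from PERK inhibition. The mechanism is unresolved, and whether stellate cells behave similarly needs testing.

Harvest stressed and unstressed cultures, with and without inhibitor, whenever you sample collagen. Run phosphorylated and total IRE1α next to PERK and a loading control. Read the sensors directly, because their phosphorylation can outlast both ATF4 and spliced XBP1.

Plot daily inhibition as 100 × (1 − R with inhibitor / R without), where R is phospho-IRE1α over total. Show the totals too, and apply a paired test to log ratios from three or more independent repeats.

Blocked PERK with unchanged IRE1α supports your interpretation. If both respond and titration cannot separate them, say so and test collagen after PERK knockdown.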